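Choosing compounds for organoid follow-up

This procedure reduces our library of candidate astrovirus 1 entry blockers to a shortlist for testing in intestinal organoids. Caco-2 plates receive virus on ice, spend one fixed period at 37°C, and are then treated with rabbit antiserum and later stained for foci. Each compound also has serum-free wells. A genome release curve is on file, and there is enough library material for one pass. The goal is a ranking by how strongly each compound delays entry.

1. Before spending compounds, add your serum to vehicle wells after 0, 30, 60, 120, 180 and 240 minutes. Half-escape from serum can take two hours, although genome release takes roughly 45 minutes.
2. Confirm nearly blank time-zero wells, which show that neutralization works.
3. Screen where foci with serum divided by foci without reaches 0.5, adding earlier or later samples to bracket it. Borrowing the genome release time can leave controls too sparse for ranking.
4. Shortlist the lowest fractions, keeping cells and serum conditions unchanged, because the timing depends on both.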